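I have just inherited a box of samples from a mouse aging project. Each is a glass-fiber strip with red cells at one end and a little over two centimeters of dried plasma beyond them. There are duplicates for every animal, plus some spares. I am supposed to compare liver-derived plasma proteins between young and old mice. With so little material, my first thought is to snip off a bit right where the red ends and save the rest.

I should skip the first 5 mm past the red cells and extract the next 15 mm whole. My intended snip could read almost twofold above the remainder, where recovery tapers slowly, so slight cutting differences could pass for aging effects. I cannot assume these distances suit mice, so I will check spares in 5 mm slices first. If duplicates still differ across all proteins, I will multiply each response by average total protein over that strip's total. I will keep uncorrected numbers too, because age might alter total protein itself.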